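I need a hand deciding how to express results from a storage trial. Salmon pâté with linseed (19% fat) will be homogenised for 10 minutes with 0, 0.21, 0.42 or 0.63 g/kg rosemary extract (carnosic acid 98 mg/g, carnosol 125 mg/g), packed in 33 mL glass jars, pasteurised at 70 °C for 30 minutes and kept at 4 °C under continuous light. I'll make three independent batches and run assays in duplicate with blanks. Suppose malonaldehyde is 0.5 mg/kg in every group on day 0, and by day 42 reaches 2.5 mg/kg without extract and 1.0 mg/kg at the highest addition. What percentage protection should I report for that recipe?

Some carnosic acid and carnosol could be lost during mixing and pasteurisation. The highest addition supplies about 140 mg/kg of the two together, and losses would have to be nearly complete to hide their activity. That is unlikely after 30 minutes at 70 °C, and the lower malonaldehyde at day 42 shows that useful activity survived. Any loss is also part of the recipe's real performance, so the dose simply needs to be stated as the amount added.

The shared starting value matters more to the calculation. Both groups contain 0.5 mg/kg before storage, and this cancels in a difference but not in a ratio. Comparing final concentrations gives (2.5 − 1.0)/2.5, or 60%, which includes malonaldehyde that was already present. During storage, the control gains 2.0 mg/kg and the treated pâté gains 0.5 mg/kg. The equal day-0 readings also argue against any appreciable assay interference from the extract.

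The figure to report for storage protection is therefore 75%, calculated as 100 × (1 − 0.5/2.0). Suitable wording is: "Rosemary extract added at 0.63 g/kg reduced net malonaldehyde accumulation by 75% over 42 days at 4 °C under continuous light." It should be calculated for each batch against that batch's own control, then given as a mean with its spread, alongside the formula and raw concentrations. The 60% figure is also correct if labelled as the reduction in day-42 concentration.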